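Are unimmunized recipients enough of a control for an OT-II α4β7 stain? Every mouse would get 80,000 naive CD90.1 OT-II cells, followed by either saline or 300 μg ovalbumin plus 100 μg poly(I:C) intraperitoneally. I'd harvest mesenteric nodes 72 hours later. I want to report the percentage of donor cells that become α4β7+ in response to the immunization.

You also need immunized mice that received just 5,000 cells. At 72 hours, transfers in the 50,000–200,000 range give a larger α4β7+ share of donor cells in mesenteric nodes than 5,000 do, and saline controls cannot reveal that contribution. Treat the added mice exactly like your immunized group and take their nodes in the same session, since the gap vanishes by day 5. Subtract their mean α4β7+ percentage from the immunized 80,000-cell mean, and publish that difference with its confidence interval and the two transfer sizes.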